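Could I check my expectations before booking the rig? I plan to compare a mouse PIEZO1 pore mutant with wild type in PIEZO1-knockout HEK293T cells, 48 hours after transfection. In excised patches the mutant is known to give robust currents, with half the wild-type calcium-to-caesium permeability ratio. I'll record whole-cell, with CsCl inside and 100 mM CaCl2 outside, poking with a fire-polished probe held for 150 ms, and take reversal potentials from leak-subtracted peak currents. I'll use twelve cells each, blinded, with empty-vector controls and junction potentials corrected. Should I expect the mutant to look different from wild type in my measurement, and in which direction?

The useful starting point is how many millivolts a halved ratio buys you. Assuming about 150 mM caesium inside and a wild-type calcium-to-caesium ratio near 1.2, the constant-field equation puts reversal at roughly +8 mV. A ratio of 0.6 puts it near -4 mV. Activity corrections move both values but leave the gap at around 10 to 12 mV. With a cell-to-cell standard deviation of 4 mV, twelve cells per group gives a standard error on the difference of about 1.6 mV, so you have ample resolution.

Series resistance could matter, because poking can evoke nanoamp currents, and 1 nA through 5 megohms costs 5 mV. However, that error shrinks as the evoked current approaches zero, provided the seal is good. It mainly distorts the ends of the curve, so different expression levels should barely move the crossing. Likewise, faster inactivation in the mutant would reduce its peaks without changing the voltage at which they switch sign.

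Calcium entry deserves a closer look, since it could recruit chloride currents that your empty-vector cells would never reveal. Chloride would reverse near -7 mV in these solutions and could pull the two groups together. But HEK293T cells have little calcium-activated chloride conductance, and your peak arrives within milliseconds, ahead of most secondary current that could develop during the 150 ms hold. Any chloride passing through PIEZO1 itself should compress the gap only modestly.

Finally, the original result came from excised patches, whereas you are indenting intact cells. That changes how force reaches the channel, and hence its threshold and kinetics, but selectivity belongs to the open pore and should carry over. The knockout background also removes native subunits that could dilute the mutant's effect.

So yes, expect the mutant to reverse at a more negative potential than wild type, by about 10 mV. I am confident of the direction and reasonably confident of the size. Book the rig with the design you have.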